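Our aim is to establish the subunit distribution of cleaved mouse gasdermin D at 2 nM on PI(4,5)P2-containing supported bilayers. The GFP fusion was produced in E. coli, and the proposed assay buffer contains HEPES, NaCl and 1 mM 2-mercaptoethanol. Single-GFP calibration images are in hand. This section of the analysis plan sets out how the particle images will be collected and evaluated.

Omit the 2-mercaptoethanol, exchange reductant out of the gasdermin and caspase stocks, and measure spot density before size. At this protein concentration, 1 mM reductant, including DTT or TCEP, can suppress stable membrane association, and brightness fits cannot reveal particles that washed away. Because findings elsewhere are mixed, compare dilution-corrected spots per area with and without 1 mM reductant, alongside uncleaved protein. The cysteines may already be S-acylated despite bacterial expression. Test this by blocking free thiols, treating with or without hydroxylamine, then capturing and immunoblotting the newly reactive protein.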